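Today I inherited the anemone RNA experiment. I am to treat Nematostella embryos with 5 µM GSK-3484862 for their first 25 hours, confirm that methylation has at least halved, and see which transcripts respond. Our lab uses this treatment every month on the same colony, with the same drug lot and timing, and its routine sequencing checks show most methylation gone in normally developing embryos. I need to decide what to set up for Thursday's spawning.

I would compare several inhibitors first if I were importing a treatment from mammalian cells, another species or another stage, because it might harm the embryos while hardly demethylating them. Here nothing is being imported. Our own direct measurements already cover this compound, dose, colony and window, so halving is a realistic quality check and another screen would add nothing. On Thursday I will split independent crosses between drug and matched DMSO, collect DNA and RNA at 25 hours, confirm the global loss as usual and submit the libraries.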